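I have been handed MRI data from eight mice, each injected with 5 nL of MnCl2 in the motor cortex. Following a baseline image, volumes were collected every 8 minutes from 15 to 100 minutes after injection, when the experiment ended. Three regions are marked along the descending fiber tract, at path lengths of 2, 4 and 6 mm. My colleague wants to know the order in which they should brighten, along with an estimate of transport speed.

My instinct is to put the nearest first. When would that mislead me? It fails when scans come long after arrival, as in comparing 6 h with 24 h. By then a nanoliter deposit is running out, so distant direct targets can fade while nearer regions supplied through a relay keep gaining.

But this series ends at 100 minutes. At about 5 mm/h, I expect arrival near 24, 48 and 72 minutes, all inside the imaging window. The source should still be well stocked, and the three regions lie on one tract. I am watching the front advance, so ordering by distance is right.

I will align and normalize the volumes, then express each region as percent change from baseline. I will define onset as the first sustained rise above background noise, using the same threshold throughout. Then I will regress onset time on path length for each mouse and take the reciprocal of the slope as speed. My prediction is 2 mm first, then 4 mm, then 6 mm.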